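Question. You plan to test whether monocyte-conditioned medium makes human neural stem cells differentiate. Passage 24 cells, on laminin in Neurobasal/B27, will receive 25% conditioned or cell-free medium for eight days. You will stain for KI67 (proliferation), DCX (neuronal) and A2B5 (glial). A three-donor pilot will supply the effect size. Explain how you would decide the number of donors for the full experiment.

Model answer. The calculation would rest on an effect measured in one culture condition, in cells not shown to be capable of the response. A pilot measures the responsiveness of the cells as much as the strength of the stimulus, and replication cannot recover a response that the conditions prevent.

Here both the base and the passage would push the estimate towards zero. Limited evidence from one line shows that Neurobasal/B27 can leave DCX and A2B5 flat, and that passages 20–30 lose the A2B5 rise and about a third of the DCX rise. The reasons are unknown. KI67 still falls, so the pilot would look healthy while suggesting either an enormous donor number or abandoning the project.

I would therefore base no calculation on flat markers from this design. I would run the pilot with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27, alongside Neurobasal/B27, using the same conditioned batches. Each base would receive 5%, 12.5% and 25% doses, matched cell-free controls and a known differentiation inducer. I would then calculate donor numbers from the variation in a base that responds, powering for the smaller expected change, a rise of roughly 1.4-fold in A2B5 at the top dose.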